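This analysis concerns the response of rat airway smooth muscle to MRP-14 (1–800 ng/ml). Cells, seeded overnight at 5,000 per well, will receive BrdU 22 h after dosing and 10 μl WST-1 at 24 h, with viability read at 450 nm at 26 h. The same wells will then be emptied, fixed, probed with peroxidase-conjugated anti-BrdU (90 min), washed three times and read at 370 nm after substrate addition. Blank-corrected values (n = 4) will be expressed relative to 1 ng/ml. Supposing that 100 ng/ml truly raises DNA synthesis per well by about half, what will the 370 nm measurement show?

The 370 nm signal comes from peroxidase acting on its substrate, presumably tetramethylbenzidine, whose unstopped blue product absorbs at that wavelength. Within the working range, it follows the BrdU incorporated per well between 22 and 26 h. The main question is whether the preceding viability assay disturbs that relationship.

Optical carryover is one possibility, since WST-1 formazan has a broad absorption band that extends towards 370 nm. To flatten a 50% rise appreciably, the residue would have to be a sizeable fraction of the BrdU signal. However, this formazan is water-soluble and forms largely outside the cells. Emptying, fixation, the antibody incubation and three washes should leave a negligible amount.

WST-1 and its electron mediator could also stress the cells during the last two hours of labelling. Such a short exposure is usually well tolerated, and every well receives it, so a modest proportional slowing of DNA synthesis would cancel in the ratio. Distortion would require markedly different sensitivity at the two MRP-14 doses, which nothing here suggests.

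Finally, overdeveloped substrate could compress the difference. With 5,000 cells seeded and a four-hour pulse, ordinary development times should keep the signal in range, and the unstopped reaction can be read repeatedly to confirm that it is still rising steadily.

The 370 nm measurement should therefore show the increase, with blank-corrected absorbance at 100 ng/ml roughly 1.5 times that at 1 ng/ml, assuming the usual denaturing fixative is used and the low dose has little effect of its own. Any nonspecific antibody binding left after blanking would lower the ratio slightly. The WST-1 signal may rise less or not at all, because DNA synthesis precedes an increase in cell number.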